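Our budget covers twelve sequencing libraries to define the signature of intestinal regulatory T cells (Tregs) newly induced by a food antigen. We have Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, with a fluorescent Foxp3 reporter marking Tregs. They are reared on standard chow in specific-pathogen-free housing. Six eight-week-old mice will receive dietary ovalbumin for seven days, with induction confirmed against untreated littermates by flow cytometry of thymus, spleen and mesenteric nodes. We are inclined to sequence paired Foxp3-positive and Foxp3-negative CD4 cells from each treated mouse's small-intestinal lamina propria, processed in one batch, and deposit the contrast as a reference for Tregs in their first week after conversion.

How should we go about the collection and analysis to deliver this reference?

Thymus-derived Tregs would ordinarily contaminate this comparison, but Rag deficiency prevents the endogenous receptor rearrangements that let DO11.10 cells become Tregs in the thymus, and your flow panel checks this. Digestion stress is also a modest concern, since both sorted populations come from the same digest and pairing removes much of the shared effect.

What needs more thought is the age of the cells. Seven days of feeding makes a Treg at most seven days old only if it was not already there. Your untreated controls establish that for thymus, spleen and mesenteric nodes, but you are sequencing lamina propria. That tissue has faced chow and microbial antigens for weeks in conditions that favour Foxp3 induction, and even a single receptor can cross-react. Resident Tregs could therefore have accumulated there while the lymphoid organs look empty, though laboratories differ on whether they find this in such mice.

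Such cells would carry the same receptor and reporter as new converts, and could also multiply in response to ovalbumin. If, for illustration, untreated intestine held 2,000 Tregs and treated intestine 10,000, a fifth of your sample could be old, or four fifths if the residents divided twice. Bulk sequencing could not separate them afterwards. I do not know that your colony has this population, but I am confident that your present checks cannot exclude it.

Before committing any libraries, count reporter-positive CD4 cells in the small-intestinal lamina propria of your untreated littermates, using the same digestion and gates, and compare absolute numbers with treated mice. If they are essentially absent, sequence your six pairs, with Peyer's patches removed and matched numbers of live cells sorted directly into lysis buffer. Model gene counts by mouse and Foxp3 status, control the false discovery rate, and deposit the baseline flow data with the contrast. If residents are appreciable, the same libraries should be deposited as Tregs versus Foxp3-negative cells after seven days of ovalbumin feeding, without the claim that they are in their first week after conversion.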